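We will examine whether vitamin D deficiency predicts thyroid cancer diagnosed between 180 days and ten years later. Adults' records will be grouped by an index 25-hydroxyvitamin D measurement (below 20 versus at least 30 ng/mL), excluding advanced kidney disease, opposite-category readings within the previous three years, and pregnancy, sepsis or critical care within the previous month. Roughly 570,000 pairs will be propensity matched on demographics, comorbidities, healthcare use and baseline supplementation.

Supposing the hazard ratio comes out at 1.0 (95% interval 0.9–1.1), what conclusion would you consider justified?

You would be justified in concluding that measured vitamin D deficiency does not meaningfully predict thyroid cancer diagnosis over the following decade in adults otherwise alike on the matched factors. The interval is incompatible with more than about a 10% difference in hazard either way.

It is reasonable to ask whether one measurement separates the groups for long enough, since levels move with season and treatment. However, 25-hydroxyvitamin D tracks moderately well within individuals over years, and the design strengthens that separation. The 10 ng/mL gap makes crossing categories through assay noise unlikely, excluding contradictory earlier readings removes known fluctuators, and the illness and pregnancy exclusions remove major causes of temporary shifts. Some convergence will occur, but it would shrink a substantial association without erasing it. As a rough illustration, if only half the contrast persisted, a true ratio of 1.5 would still appear as about 1.2, outside your interval.

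The index reading is also what a clinician would use for prediction, so this is an informative null result for the question you asked.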